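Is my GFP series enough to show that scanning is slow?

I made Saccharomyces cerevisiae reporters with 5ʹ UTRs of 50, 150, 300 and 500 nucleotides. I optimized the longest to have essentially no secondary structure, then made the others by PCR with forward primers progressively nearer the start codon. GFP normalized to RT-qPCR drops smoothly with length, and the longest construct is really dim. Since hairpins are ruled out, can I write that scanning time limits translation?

Not yet, because two other things may vary along your series. Optimizing away structure can load a sequence with short C-rich motifs reported to repress yeast initiation. Longer pieces inherit more copies, which can produce just such a smooth decline. Your primers also gave each mRNA a different cap-proximal sequence, possibly changing ribosome recruitment. Together these can inflate the apparent length penalty severalfold.

Rerun the optimization with known repressive motifs and upstream start codons forbidden across the entire UTR. If you have no motif list, disallow two cytosines in a row. That rule is untested, but it eliminates the implicated motifs. Lock the first 45 nucleotides and the start codon context, and make shorter versions by internal deletion. Inspect each new junction, and check pairing using the full transcript. Watch A-rich tracts too, as they can slightly boost output.

Then verify the transcript starts and remeasure. Roughly twofold over your range is a reasonable expectation, although it is based on just one reporter under normal growth. If yours stays much steeper, rewrite the suspect stretch without changing its length. Recovery would point to sequence as the cause.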